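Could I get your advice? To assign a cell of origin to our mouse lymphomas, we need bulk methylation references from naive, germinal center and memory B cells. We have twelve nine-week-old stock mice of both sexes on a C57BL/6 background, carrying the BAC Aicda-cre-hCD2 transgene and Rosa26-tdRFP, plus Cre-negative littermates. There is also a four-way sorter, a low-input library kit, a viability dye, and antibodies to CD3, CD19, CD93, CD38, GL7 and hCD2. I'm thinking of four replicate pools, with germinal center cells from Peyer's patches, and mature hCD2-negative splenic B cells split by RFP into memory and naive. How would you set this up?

Your germinal center and naive sorts look sound. Peyer's patches have ongoing germinal centers without immunisation, and CD38, GL7 and hCD2 together identify them well. T cells with a history of Aicda expression are removed by CD3, and the few unlabelled memory cells will barely affect a bulk naive profile. Sex is manageable because all three populations can come from the same pools.

The memory gate is less secure. RFP records that Cre was once active in a cell or any ancestor. If the BAC fires during embryonic or early B cell development, it will produce naive cells that are RFP-positive, hCD2-negative, CD38-high and GL7-negative, exactly like memory cells in your panel. True memory cells are scarce in unimmunised nine-week-old mice, so even a few percent of background labelling could dominate that gate. Results on such labelling differ between laboratories. I don't know the rate in your colony, and Cre-negative littermates cannot reveal it. The risk is a largely naive "memory" reference that passes a re-sort purity check and pushes memory-derived lymphomas toward a germinal center assignment.

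Your CD93 antibody offers a way to tell. Transitional cells have not been through a germinal center, so their RFP frequency estimates the labelling that mature naive cells inherit.

Before pooling, I would stain a little of each spleen and compare RFP in CD93-positive transitional cells with that in mature hCD2-negative B cells. If the transitional frequency is below roughly a tenth of the mature one, sort as proposed into four single-sex pools, three mice each if numbers allow. Run the first mouse ahead of the rest, and if it misses that mark, hold the others until you have an IgD antibody. Then take memory as RFP-positive, IgD-negative, CD38-high, GL7-negative cells within your mature gate, accepting that the reference will omit IgD-positive memory.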